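A neuroscientist would naturally assume that destroyed serotonin fibres stay destroyed. After a local lesion in rat orbitofrontal cortex, however, serotonin can recover within about three months, probably through regrowth, so tissue collected after lengthy testing shows little damage.

Formulation chemists face a faster version. During simulated digestion, drug can leave the watery phase within minutes and then partly return, for reasons still unconfirmed. In either field, an unremarkable endpoint can follow a large effect.

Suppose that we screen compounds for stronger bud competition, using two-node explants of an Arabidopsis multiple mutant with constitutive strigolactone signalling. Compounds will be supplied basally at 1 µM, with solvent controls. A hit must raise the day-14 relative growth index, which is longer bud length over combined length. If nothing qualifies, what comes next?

This screen also inspects only the aftermath, so it will miss any effect that reverses beforehand. Bud suppression is our counterpart of the lost serotonin or drug, and recovery would come if the dominant branch stopped and the other caught up, as happens in some such mutants. An effective compound could then be rejected.

Similar final lengths do not show that competition was weak unless growth was simultaneous. Before raising doses:

1. Repeat priority compounds and controls, measuring both buds daily.
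2. Calculate the index only for explants with a bud that exceeds about 2.5 mm/day, and report the percentage active.
3. Plot top against bottom length, and classify paths as diagonal, along an axis, or turning from an axis towards the diagonal.
4. Retain compounds that shift explants from the first class into either of the others.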